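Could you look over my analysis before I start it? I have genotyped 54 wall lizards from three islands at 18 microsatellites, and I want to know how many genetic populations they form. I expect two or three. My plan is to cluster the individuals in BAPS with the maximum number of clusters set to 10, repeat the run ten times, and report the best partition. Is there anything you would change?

Go ahead as planned. The maximum needs special care when a sample has roughly a thousand individuals or more. Because it also limits how finely BAPS divides the starting partition, small, weakly differentiated groups can then be missed in every replicate, and you would raise it until the score matched or beat a clustering of whole sites. With 54 lizards, a maximum of 10 already allows starting groups of about five animals. Run your replicates, confirm that they agree and stay below the maximum, and report the partition with the highest log marginal likelihood.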